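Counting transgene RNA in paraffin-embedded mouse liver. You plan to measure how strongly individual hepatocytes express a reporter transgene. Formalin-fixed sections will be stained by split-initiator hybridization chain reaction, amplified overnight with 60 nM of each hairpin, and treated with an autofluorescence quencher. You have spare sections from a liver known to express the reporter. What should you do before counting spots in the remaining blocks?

Compare 6 and 60 nM hairpins overnight on adjacent spare sections, with and without probes, quenching and imaging them identically. In paraffin tissue, 60 nM can add nonspecific spots that would pass for transgene expression, and dilution is the first remedy to try.

If the probe-free sections get cleaner, you can safely report that "dilution reduced probe-independent signal." Writing that it "prevented hairpin sticking" or that "every remaining spot is one transcript" would go too far. Stain the remaining blocks at 6 nM if true spots hold while false spots fall or stay low.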